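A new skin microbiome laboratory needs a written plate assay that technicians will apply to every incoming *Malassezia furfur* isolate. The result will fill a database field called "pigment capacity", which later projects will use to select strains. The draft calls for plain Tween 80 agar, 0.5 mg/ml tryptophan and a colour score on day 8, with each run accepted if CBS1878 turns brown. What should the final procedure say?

The customary design uses one agar and one positive control, and its flaw is assuming that what suits the control suits every isolate.

Start from what a plate shows: background colour plus the pigment that this strain makes from tryptophan on this medium. A tryptophan-free plate of the same isolate accounts for the background. The medium's influence remains, and it differs between strains. CBS14141 looks weak on Tween 80 agar at up to 0.5 mg/ml tryptophan but browns dose-dependently on peptone-free modified Dixon or minimal agar, whereas CBS1878 browns on all three. It follows that an accepted run can still put false lows into the database.

The procedure must therefore specify one of those other bases. Peptone-free modified Dixon agar takes, per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Require 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C, with colonies and agar scored against the zero plate on days 4 and 8.

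Store the medium with every score, and make "unclassified" the required entry for pale results from Tween 80 agar alone.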